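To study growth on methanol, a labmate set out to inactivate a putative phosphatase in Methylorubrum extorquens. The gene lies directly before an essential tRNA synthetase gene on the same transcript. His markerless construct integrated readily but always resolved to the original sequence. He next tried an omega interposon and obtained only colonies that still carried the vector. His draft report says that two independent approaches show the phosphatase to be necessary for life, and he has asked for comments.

The two failures may share a cause unrelated to the phosphatase. Omega terminates transcription before the synthetase gene. A markerless deletion, even in frame, can also deprive that gene of expression by erasing an internal promoter or shortening the transcript's lifetime. Either could be lethal.

He should reuse his arms around a resistance gene that has its own promoter, lacks a terminator and is transcribed toward the synthetase. The synthetase's ribosome-binding site and initiation codon must survive. He should counterselect with the antibiotic present, confirm that neither vector nor intact phosphatase gene remains, and keep the marker, whose promoter may now be needed.

Building the reverse orientation too would be informative, since recovery of only one would implicate neighboring genes. If neither is recovered, he should express the synthetase from another site and try again.

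The basis for this design is a single Pseudomonas locus with an unconfirmed mechanism, so he should measure synthetase RNA in any mutant alongside wild type. For now, the report can say only that his two alleles were not recovered.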